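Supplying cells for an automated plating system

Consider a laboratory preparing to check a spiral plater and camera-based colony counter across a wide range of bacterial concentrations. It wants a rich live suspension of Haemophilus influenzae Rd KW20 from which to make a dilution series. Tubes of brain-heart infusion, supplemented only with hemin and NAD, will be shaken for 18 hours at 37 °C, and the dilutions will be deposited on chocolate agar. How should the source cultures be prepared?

A spiral plater lays down a known volume of liquid along a track, and the counter divides the colonies in a region by the volume deposited there. Only cells able to multiply contribute. Automated counts thus reflect the condition of the source culture exactly as hand-spread plates do, and a turbid tube can disappoint because dead cells still scatter light.

The choice that matters most here is the initial pH. Under these growth conditions, Rd KW20 delivers about fourfold more colony formers from pH 9.0 than from pH 7.5, while acidic broth delivers fewer than either. The organism grows from the alkaline start and lowers the pH as the night passes. If, as seems likely, the base works by neutralizing waste acid, the additional colonies represent cells saved from dying.

To prepare the cultures, autoclave the broth, let it cool, and add 1 M NaOH until it reaches pH 9.0. Sterilize it by filtration. NAD is unstable in alkaline solution, so wait until inoculation to add it, at 2 µg/ml, along with hemin at 10 µg/ml. Add no ornithine: at 50 mM it causes a loss of all detectable viability overnight, dependent on the potE-speF operon, from either pH 7.5 or 9.0.

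A convenient arrangement is a 1:25 dilution of log-phase stock in 5 ml, shaken at 250 rpm and 37 °C. At 18 hours, make the dilution series and plate it, including hand-spread plates as a reference for the instrument. Multiply each concentration by its dilution factor to obtain the yield.

The value 9.0 is a practical target, and the exact peak may lie elsewhere. Changing the strain, medium or incubation would warrant comparing both starts by viable count on three days. Changing the counting instrument does not, so this laboratory should start its source cultures at pH 9.0.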